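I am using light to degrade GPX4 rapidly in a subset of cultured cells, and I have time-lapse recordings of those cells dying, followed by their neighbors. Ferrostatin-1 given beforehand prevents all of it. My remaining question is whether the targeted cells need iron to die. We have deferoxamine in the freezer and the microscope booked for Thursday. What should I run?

Get some membrane-permeable 2,2′-bipyridyl and keep it at 100 µM from before illumination onward, alongside vehicle and unlit toxicity controls. Deferoxamine gets into cells poorly and can spare the neighbors while your targeted cells still die, even after hours of pretreatment. Identify the targeted cells before switching on the light, and count their deaths separately. If bipyridyl saves them, that supports an iron requirement. Findings on this are sparse and differ between labs, so run 100 µM deferoxamine side by side to see how your cells behave.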